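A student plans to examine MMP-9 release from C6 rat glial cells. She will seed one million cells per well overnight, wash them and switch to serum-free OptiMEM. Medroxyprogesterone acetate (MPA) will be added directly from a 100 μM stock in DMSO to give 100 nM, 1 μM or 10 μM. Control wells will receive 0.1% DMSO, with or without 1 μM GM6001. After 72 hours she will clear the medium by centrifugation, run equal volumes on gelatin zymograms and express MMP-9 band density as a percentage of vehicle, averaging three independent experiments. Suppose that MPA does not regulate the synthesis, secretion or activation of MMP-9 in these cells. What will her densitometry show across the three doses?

My starting expectation is that an inactive drug leaves every band near 100% of vehicle, but that requires the wells to differ only in the drug. From a 100 μM stock, 100 nM is a 1:1,000 dilution, 1 μM is 1:100 and 10 μM is 1:10. Her three doses therefore contain 0.1%, 1% and 10% DMSO, and only the lowest matches her control.

Equal-volume zymography was established on medium from healthy, comparably dense cultures, and it relies on each lane representing a similar number of secreting cells. Would hers qualify? At 10%, DMSO is about 1.4 M, enough to disrupt membranes and kill most cells over 72 hours, especially without serum. At 1%, I would expect most cells to survive, although growth and gene expression may change. Equal loading corrects for neither.

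I wonder whether dying cells could release enough MMP-9 to compensate. That seems unlikely, because these cells largely secrete it as they make it, so their contents are small compared with three days of output. Nor would GM6001 reveal the problem, since it does not match the solvent exposure and largely dissociates from the enzyme during electrophoresis.

I expect her densitometry to show about 100% at 100 nM, an unchanged or modestly reduced band at 1 μM, and a very faint or absent band at 10 μM. This will look like dose-dependent suppression by MPA, but DMSO will be the cause, and it will recur in all three experiments. She should prepare 0.1, 1 and 10 mM stocks, dilute each 1:1,000 so that every well receives 0.1% DMSO, and check viable cell numbers at harvest. All three doses should then read near 100%.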